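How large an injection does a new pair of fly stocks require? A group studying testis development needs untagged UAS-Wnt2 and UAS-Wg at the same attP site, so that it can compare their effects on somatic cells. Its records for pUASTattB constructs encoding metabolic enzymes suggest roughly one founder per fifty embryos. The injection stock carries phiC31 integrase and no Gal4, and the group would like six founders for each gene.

Let y be the usual founder yield per embryo, and let v be survival to breeding relative to a harmless control. Then N embryos give about N × y × v founders, so six founders require N = 300/v.

The obvious answer, 300, assumes that v = 1 because Gal4 is absent. Yet the minimal hsp70 promoter has basal activity, and a little secreted Wnt can affect many cells. This is probably why untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can kill injected larvae and pupae. As v nears zero, the required N grows without limit, and neither cooling nor weaker DNA reliably restores v.

It follows that the design must protect survival first. Build both constructs from the outset in an attB UAS backbone with gypsy insulators at both ends of the cassette.

Then measure v, because the remedy is only lightly tested and uninsulated Wg succeeds in some laboratories. Inject 200 to 300 embryos per construct, and divide each fertile-adult fraction by the control's. If v is near one, inject more as needed. If larval or pupal deaths keep it low, redesign, perhaps with a quieter promoter.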